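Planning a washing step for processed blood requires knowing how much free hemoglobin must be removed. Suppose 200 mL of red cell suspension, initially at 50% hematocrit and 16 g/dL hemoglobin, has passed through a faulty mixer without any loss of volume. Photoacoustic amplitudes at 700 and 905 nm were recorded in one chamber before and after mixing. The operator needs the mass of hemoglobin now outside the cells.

Near-infrared photoacoustic amplitude in concentrated blood follows the intact cells, falling with lysis even when all the hemoglobin remains. Anyone who reads the decline as hemoglobin leaving the suspension will overlook the very material that needs washing out.

First scale the amplitudes by incident fluence and gain. Solve the two equations P(λ) = εHb(λ)·a + εHbO2(λ)·b, where the ε values are extinction coefficients. The sum a + b is T0 before mixing and T afterward. Then calculate:

Free hemoglobin ≈ starting hemoglobin mass × (1 − T/T0)

This batch contains 32 g. If T/T0 were 0.80, about 6.4 g would be free, intact hematocrit would be about 40%, and true total hemoglobin would still be 16 g/dL.

Before sizing the wash, correct the lysed fraction using standards made from the same donor's intact blood and clarified lysate. Raw estimates can be ten points too high at heavier damage, and the relation is only thinly established up to 30% lysis. Confirm the final cleanup with a supernatant assay, because small residues fall below what these amplitudes resolve.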